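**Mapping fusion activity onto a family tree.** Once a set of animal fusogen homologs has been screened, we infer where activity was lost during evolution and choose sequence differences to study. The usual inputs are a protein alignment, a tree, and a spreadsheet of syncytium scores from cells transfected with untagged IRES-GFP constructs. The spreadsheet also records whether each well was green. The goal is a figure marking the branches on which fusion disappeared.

1. **Retest every zero before mapping it.** Express that homolog untagged, with no second coding sequence on its message. A weak fusogen can score zero upstream of IRES-GFP even in green wells. One false zero can invent an evolutionary loss and send you after the wrong residues.
2. **Run old and new plasmids together.** Stain nuclei and F-actin at 18 and 48 hours. Support for the cassette effect is limited, so this checks whether it affects your family.
3. **Control each cell line.** Use empty vector, a known fusogen, and parallel GFP transfections. Failed controls make zeros unreadable, although a successful strong control cannot vouch for the cassette.
4. **Save tags for later.** Tagging the reporter construct adds another possible reason for failure.
5. **Correct the spreadsheet.** Code reproducible fusion from the new plasmid as active, noting construct-dependent detection. Earlier clear positives stand, but reclone them too if you will map activity strength, since ranks require a common format.
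6. **Infer losses from the corrected scores.** Mark them as provisional until expression and surface delivery are examined, because undetected fusion may reflect the assay conditions.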